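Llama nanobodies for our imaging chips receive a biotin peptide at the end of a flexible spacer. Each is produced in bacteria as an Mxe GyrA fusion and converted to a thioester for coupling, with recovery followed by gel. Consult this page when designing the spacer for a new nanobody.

1. End the spacer in Gly, despite the cleavage tables. Expect under roughly a tenth to hydrolyze in cells, whereas Lys, Arg or Gln can waste nearly half at 25–37 °C.
2. Allow at least 12 hours at room temperature in 200 mM MESNA with strong HEPES buffering, pH 7.4, so that Gly releases well.
3. Pilot each construct, because evidence is limited and labs disagree. Compare mass-corrected free intein and fusion bands on a thiol-free gel at harvest, and check the chitin for uncleaved protein after elution.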